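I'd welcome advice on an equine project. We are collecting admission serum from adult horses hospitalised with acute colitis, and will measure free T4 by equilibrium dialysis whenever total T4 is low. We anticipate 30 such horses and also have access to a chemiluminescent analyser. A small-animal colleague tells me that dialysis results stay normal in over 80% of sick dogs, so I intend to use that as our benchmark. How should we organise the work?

Drop that benchmark first. Besides coming from another species, it includes patients with normal total T4, who nearly always have normal free T4. For euthyroid dogs with low total T4, the plausible range is 41% to 97%. Even that rests on limited, mixed evidence with no settled explanation, and it may not hold in horses, so you must check locally.

1. Put most effort into finding the right comparison group. Ask your laboratory how often dialysis free T4 is normal in sick euthyroid horses with low total T4 and illness of similar severity.

2. If it can only supply totals for all sick horses, calculate 1 − f/t, with f and t the fractions having low free and low total T4. Hypothetical values of 0.15 and 0.50 would give 70%, although 85% look normal overall. Verify that high results are rare and that low free T4 appears only alongside low total T4.

3. Establish which kit and equine reference interval will be used, then pilot a few sera. In dogs, measurement conditions can greatly alter the proportion called normal, so stay with one laboratory and thaw each sample once.

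4. Confirm thyroid status separately, because low values during colitis do not demonstrate hypothyroidism. Look for normalisation after recovery. Two to four weeks after discharge is the interval for acutely ill dogs, so treat it as provisional for horses.

5. Count each confirmed euthyroid horse once, using its admission sample, and attach an exact binomial interval to the proportion.

6. Flag borderline results, meaning those that miss the lower reference limit by less than that limit multiplied by the assay's coefficient of variation there.

7. Run both assays on the same aliquot. Present Bland-Altman limits and how often the classifications match, since a small average bias can conceal frequent disagreement. Do not presume that dialysis is correct when they conflict.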